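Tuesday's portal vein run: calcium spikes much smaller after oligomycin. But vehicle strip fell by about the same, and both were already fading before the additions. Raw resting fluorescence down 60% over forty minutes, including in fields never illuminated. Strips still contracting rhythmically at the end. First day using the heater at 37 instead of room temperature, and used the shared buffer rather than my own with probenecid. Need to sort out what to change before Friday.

My best bet is that the cells were pumping out the dye. Export is much faster at 37 °C, and I dropped the probenecid on the same day. Fading in unilluminated fields rules out bleaching, and the continued contractions say the strips were healthy. Since vehicle fell equally, Tuesday tells me nothing about oligomycin either way.

For Friday, I'll go back to my own buffer, with probenecid in the loading, wash, perfusion and drug solutions. I'll make it fresh at my usual concentration (1 to 2.5 mM is typical) and check the pH at 37 °C, since the stock is alkaline. Probenecid can dampen contraction, so every strip gets the same amount.

Before then, I'll run two untreated strips for forty minutes at 37 °C, both in my buffer, one with probenecid and one without, taking a short recording every five minutes. If only the probenecid strip holds its signal, that settles it. I'll also measure the temperature beside the tissue, because a heater running hot would speed the loss, and refocus before each recording. Any brightness that comes back on refocusing was thermal drift, which warming the rig for half an hour should reduce.

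If both strips still fade, I'll try 30 to 32 °C with 2.5 mM probenecid. Failing that, Friday runs at room temperature as before. If I need 37 °C in the longer term, Fura-2 would help because the ratio tolerates moderate dye loss, although it leaks too.

On the day, I'll add nothing until resting fluorescence and spike size have held within about 10% for ten minutes, and I'll pair each oligomycin strip with a time-matched vehicle. I'll subtract background and calculate ΔF/F0 from the baseline just before each spike, keeping the raw trace so I don't hide a real rise in resting calcium. I'll also count spikes and contractions, since their frequency depends much less on how much dye remains.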